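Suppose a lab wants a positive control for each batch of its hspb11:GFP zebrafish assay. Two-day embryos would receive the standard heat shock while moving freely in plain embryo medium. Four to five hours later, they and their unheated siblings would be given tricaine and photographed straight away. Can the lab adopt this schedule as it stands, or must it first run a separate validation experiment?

The lab can adopt it as it stands. The reason follows from how the signal comes about.

First, an embryo's measured brightness is its baseline plus whatever GFP the stimulus caused it to make. Unheated siblings supply the baseline, so the response is the mean heated fluorescence minus the mean unheated fluorescence.

Second, stimulus and measurement are separated in time. One hour at 37 °C at 48 hours post-fertilization switches the reporter on, and GFP then accumulates and matures, giving a clear rise 4–5 hours later.

Third, the response depends on the embryo's state during that hour. With routine tricaine, 643 μM, present for the heating alone, no rise is detectable. Anesthetizing at the start for easy handling would therefore make a working control look broken. Mild heat probably acts through increased muscle activity, but unanesthetized embryos respond whatever the explanation.

Fourth, stillness is needed only for the photograph. By then the GFP has been made, and tricaine given moments beforehand cannot prevent an induction that has already happened. Giving it equally to both groups keeps the subtraction fair.

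These points fix the procedure. Split siblings into two dishes without anesthetic. Heat one for an hour at 37 °C, and leave the other at rearing temperature. Let both rest for 4–5 hours. Add tricaine just before imaging, use identical settings, and compare the groups.

An extra experiment, crossing heat with the presence or absence of tricaine, is called for when a protocol seems to need anesthesia during heating. This schedule has no such need, and it already includes the unheated comparison. The lab should use it as its positive control and expect clear induction.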